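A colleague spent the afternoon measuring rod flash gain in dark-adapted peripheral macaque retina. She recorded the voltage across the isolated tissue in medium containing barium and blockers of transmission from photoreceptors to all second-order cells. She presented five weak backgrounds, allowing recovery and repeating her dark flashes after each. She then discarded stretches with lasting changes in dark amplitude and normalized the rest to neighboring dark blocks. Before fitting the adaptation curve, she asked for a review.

Her procedure is sound. Repeated darkness would be a concern if she were measuring On parasol output, where a circuit nonlinearity holds down small responses and appears to relax after light exposure. Later dark responses can then grow and disguise a declining preparation. Her blockers remove the downstream circuit's contribution, however, and barium suppresses the glial component. What remains is the photoreceptor response, which is linear for dim flashes and recovers after weak backgrounds.

She can keep both her stability check and her normalization. For each block, she should measure the average response from its preflash baseline and divide by flash strength, using flashes within the linear range. Differences among dark blocks should be judged against trial-to-trial uncertainty once recovery has leveled off. A persistent decline can be read as ordinary rundown.

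She can then fit G/Gdark = 1/(1 + I/I0), with I as background intensity, and report I0 as the background that halves photoreceptor gain. Nothing here calls for an additional reference background or a repeat of the session.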